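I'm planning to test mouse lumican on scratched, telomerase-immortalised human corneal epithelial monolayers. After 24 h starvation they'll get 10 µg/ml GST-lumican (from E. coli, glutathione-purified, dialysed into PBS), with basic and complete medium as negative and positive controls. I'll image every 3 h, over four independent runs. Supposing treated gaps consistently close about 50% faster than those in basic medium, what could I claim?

Your fusion should be roughly 65 kDa, so 10 µg/ml is about 0.15 µM, comprising around 6 µg/ml lumican and 4 µg/ml GST. A millilitre holds about 10^14 molecules over perhaps a few hundred thousand cells, so receptor binding is unlikely to exhaust it during the assay.

Basic medium doesn't control for the tag, so it is fair to ask whether GST could be responsible. It would have to raise closure speed by half, for example from 20 to 30 µm/h. GST has no established role as an epithelial motility signal, and 4 µg/ml is negligible as nutrition beside the hundreds of micrograms per millilitre of amino acids in medium. It could dimerise the lumican and alter its potency, but an effect this large from GST alone is unlikely.

Bacterial carryover is the other candidate. Dialysis and dilution should take roughly 10 mM elution glutathione down to micromolar levels or below, but won't remove endotoxin, which could plausibly reach tens of nanograms per millilitre or more. That would stimulate macrophages strongly. Corneal epithelial cells generally respond weakly, particularly without the serum proteins that deliver endotoxin to its receptor, so I consider it a less likely cause than lumican, although repeating runs with one batch wouldn't exclude it.

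You could claim that your recombinant GST-lumican preparation accelerates scratch closure by about 50% in starved human corneal epithelial cells, and lumican is the likeliest active component. To make that attribution firm, include identically purified GST at about 4 µg/ml in the same PBS volume, with comparable measured endotoxin. I would expect it to track basic medium. Describe the outcome as faster closure, since both migration and division can contribute over a day, and specify that it applies to the unglycosylated mouse protein rather than the native corneal proteoglycan.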